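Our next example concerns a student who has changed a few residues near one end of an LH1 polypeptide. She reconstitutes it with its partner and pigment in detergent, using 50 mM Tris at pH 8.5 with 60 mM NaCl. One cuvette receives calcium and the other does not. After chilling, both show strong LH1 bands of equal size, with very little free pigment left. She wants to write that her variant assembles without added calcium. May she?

Yes, she may. Consider when the buffer would give us reason to hesitate. An engineered pair that barely holds together can stop assembling without calcium once ionic strength reaches roughly 0.06 M. That figure rests on little evidence, but the danger is clear enough: an empty calcium-free spectrum gets read as proof of a requirement. In that event, we would repeat the experiment near 0.02 M with no added salt.

Now look at her calcium-free cuvette. It is full of LH1. Although her buffer comes to about 0.075 M, it has plainly allowed assembly, so there is no missing band for salt to explain. Remaking the buffer would not change her answer.

She should finish as anyone would. She subtracts the baselines, expresses each LH1 band relative to free pigment, and compares the yields. She then examines the peak wavelengths as a separate question. Her report gives the buffer composition and says that the variant assembled without added calcium and gained no detectable yield from it under those conditions.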